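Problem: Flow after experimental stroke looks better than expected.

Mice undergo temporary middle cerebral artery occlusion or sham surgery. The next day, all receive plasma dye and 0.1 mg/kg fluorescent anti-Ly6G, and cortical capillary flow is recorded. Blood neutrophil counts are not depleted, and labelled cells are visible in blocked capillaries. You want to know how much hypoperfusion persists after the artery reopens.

**Possible cause:** The label may have freed some capillaries. This non-depleting dose can improve flow in amyloid mice, probably by making neutrophils less adhesive. Shams have little obstruction to relieve, so matching doses would not cancel such an effect.

**Remedy:** Take the deficit from recordings made before antibody, and label afterwards. Report existing values as post-antibody and possibly partly rescued.

**Check:** The amyloid evidence is slim and inconsistent, and its extension to stroke needs testing. Record the same vessels before and after antibody or vehicle, and test whether stroke mice gain more from antibody than shams.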